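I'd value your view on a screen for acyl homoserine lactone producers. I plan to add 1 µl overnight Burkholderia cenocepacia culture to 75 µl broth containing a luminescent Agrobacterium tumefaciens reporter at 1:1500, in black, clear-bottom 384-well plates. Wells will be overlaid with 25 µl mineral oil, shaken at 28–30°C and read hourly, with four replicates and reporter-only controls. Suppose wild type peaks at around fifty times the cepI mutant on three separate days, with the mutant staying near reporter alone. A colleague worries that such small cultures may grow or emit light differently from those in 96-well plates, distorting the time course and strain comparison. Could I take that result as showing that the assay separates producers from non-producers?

I start with what makes the light: reporter cells responding to acyl homoserine lactone, with output also depending on their number, oxygen supply and metabolic state. Small wells under oil could alter aeration and growth, shifting the peak's height or timing relative to a 96-well plate. But both strains and the controls share that format. To mislead me, it would have to favour the wild-type wells about fiftyfold on three separate days, which is implausible for a shared change in geometry.

Could Burkholderia itself give or hide the signal? Competition might dim the reporter, but the wild-type wells show that it responds strongly in coculture, and I see no reason for the cepI mutant to suppress it so much more. If Burkholderia cells or their general metabolites caused the light, the mutant should glow too. Instead it stays near reporter alone, just as I'd expect without the inducer.

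So yes, I'd take that result as showing that the assay separates this producer from its non-producing counterpart, with no need for a 96-well comparison. In the wider screen, I'd read a negative as no detectable production of the lactones this reporter recognises.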